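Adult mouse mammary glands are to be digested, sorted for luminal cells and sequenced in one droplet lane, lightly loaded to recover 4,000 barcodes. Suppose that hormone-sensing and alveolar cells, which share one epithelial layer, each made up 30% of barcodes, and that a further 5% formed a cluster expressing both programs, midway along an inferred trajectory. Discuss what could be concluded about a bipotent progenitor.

A batch effect cannot explain the cluster, since everything comes from a single lane. The weaker point is that a connected structure is broken up and each fragment is then taken to be an individual. Wherever fragments hold several members, numbers read low and contents read high. Stressed streptococcal biofilms, for example, can withstand sonication, probably through stronger adhesion, and each leftover clump is expected to count as one bacterium on a plate.

Here the fragment would be two unlike neighbors under one barcode. Their blended profile would fall between the lineages, just where a progenitor is expected. Assuming random pairing, the implied overall doublet rate is 0.05 ÷ (2 × 0.3 × 0.3), or 28%.

That far exceeds what light loading predicts, but it is plausible for sorted epithelium, probably because tight junctions outlast digestion. No progenitor is established, and the cluster should be treated as suspected doublets. After scoring cell cycle to protect dividing cells, average the parents' normalized profiles into a synthetic doublet. Look for a correlation of at least 0.99, comparing each parent alone as well. Check also for higher transcript and gene counts, absence of unique markers and concentrated DoubletFinder calls, and remove the cluster only if all four criteria hold.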